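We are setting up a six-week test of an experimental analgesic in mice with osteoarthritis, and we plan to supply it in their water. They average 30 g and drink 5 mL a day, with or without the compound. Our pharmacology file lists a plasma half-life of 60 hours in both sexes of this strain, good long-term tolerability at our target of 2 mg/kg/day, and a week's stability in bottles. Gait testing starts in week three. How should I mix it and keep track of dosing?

You can set the concentration from daily intake and follow consumption by weighing the bottles. Daily totals mislead when a drug is cleared within a few hours, as meloxicam is in mice, because levels collapse during the daytime lull in drinking. Your compound's half-life is 60 hours. Even twelve hours without a sip leaves 0.5^(12 ÷ 60), or about 87%, so night-time drinking will produce only a small ripple.

The concentration is dose × weight ÷ intake, which is 2 × 0.030 ÷ 5 = 0.012 mg/mL. Dissolve 12 mg per litre and replace the solution at least weekly.

Weigh bottles at the same time each day, subtracting the loss from a bottle on an empty cage to allow for drips. Multiply the volume consumed by the concentration and divide by the total mouse weight in the cage to get the average delivered dose. Weigh the animals weekly and adjust the mixture if weight or intake drifts.

Levels will plateau after roughly ten to thirteen days, so gait testing can begin in week three as planned.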